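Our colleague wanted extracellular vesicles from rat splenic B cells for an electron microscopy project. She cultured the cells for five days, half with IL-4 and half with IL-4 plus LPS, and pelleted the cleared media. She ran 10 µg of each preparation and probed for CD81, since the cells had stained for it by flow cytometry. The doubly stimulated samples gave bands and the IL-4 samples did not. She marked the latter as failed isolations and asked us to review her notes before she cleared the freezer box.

She should keep those tubes. The failures follow the treatment exactly, and a single missing tetraspanin cannot show that vesicles are absent. Staining on the cell surface is also a poor guide to what a vesicle blot will detect.

In mouse splenic B cells, the stimulus changes the answer. Seven days of IL-4 alone yields vesicles with dependable CD9 but unreliable CD81 and CD63. LPS brings up strong CD81, and the two stimuli together bring up strong CD63 as well. That makes CD9 the leading candidate here, but the evidence is thin even for mice and may not carry over to five-day rat cultures. She needs to compare all three markers before choosing one.

1. Grow a pilot culture under each condition, large enough for three lanes, and set up a cell-free medium control because serum can supply CD9.
2. Centrifuge each at 250 × g for 5 minutes, 2,000 × g for 15 minutes and 10,000 × g for 30 minutes. Recover vesicles from the final supernatant at 118,000 × g for 70 minutes.
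3. Load about 10 µg per lane in non-reducing SDS buffer, include lysate, and inspect the transfer with Ponceau.
4. Probe separate lanes for CD9, CD81 and CD63 with antibodies that recognize the rat proteins. Leave the CD63 membrane whole, as this protein runs as a broad smear.
5. Select a marker that is clearly above the medium control in both conditions.
6. Retest the stored samples for it and for calnexin, at about 90 kDa. If CD9 is chosen, cutting near 50 kDa lets one lane serve for both.
7. Accept samples that have the marker and lack calnexin, as long as the lysate shows calnexin. Before rejecting a marker-negative sample, confirm that a known positive works.

Her notes should meanwhile read "CD81 not detected" for the IL-4 samples.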